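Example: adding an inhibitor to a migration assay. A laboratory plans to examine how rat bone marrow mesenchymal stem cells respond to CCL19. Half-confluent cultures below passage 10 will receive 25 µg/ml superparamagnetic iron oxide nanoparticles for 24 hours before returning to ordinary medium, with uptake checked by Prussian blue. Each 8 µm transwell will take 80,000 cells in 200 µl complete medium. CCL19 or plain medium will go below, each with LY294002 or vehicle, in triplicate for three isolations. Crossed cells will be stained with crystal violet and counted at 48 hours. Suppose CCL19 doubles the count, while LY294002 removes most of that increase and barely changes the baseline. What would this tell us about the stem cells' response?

My first question is whether the iron label could distort the response. Heavy loading can affect the cytoskeleton and slow cells, but 25 µg/ml for 24 hours is a modest exposure that these cells generally tolerate. Every arm also carries the same label. To change the interpretation, the particles would have to create a CCL19 response or change the pathway it uses, which is much less plausible than a small shift in overall motility. I would only need unlabelled cells to claim that the size of the effect is identical without iron.

Next I wonder about growth, since 48 hours in complete medium allows division and LY294002 can suppress it. For growth alone to double the count, CCL19 would have to add a whole extra population doubling in cells that already have serum and are seeded densely. That seems unlikely. The nearly unchanged baseline with inhibitor also argues against general toxicity, immobilisation or growth arrest as the reason the increase disappears.

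I also expect the gradient to fade over the incubation, because a small chemokine diffuses through the pores. Cells that crossed early are still counted, so this would tend to weaken a directional response. It does mean I cannot separate directed movement from stimulated random movement, which would take an arm with equal CCL19 on both sides.

I would read the result as showing that CCL19 increases migration of these stem cells across the membrane, roughly twofold under these conditions, and that most of the added migration depends on LY294002-sensitive signalling, most likely PI3K. Basal migration is largely independent of that signalling at this dose. CCR7 is the likely receptor, although this experiment does not test it, and LY294002 has enough other targets that a more selective inhibitor would strengthen the PI3K assignment.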